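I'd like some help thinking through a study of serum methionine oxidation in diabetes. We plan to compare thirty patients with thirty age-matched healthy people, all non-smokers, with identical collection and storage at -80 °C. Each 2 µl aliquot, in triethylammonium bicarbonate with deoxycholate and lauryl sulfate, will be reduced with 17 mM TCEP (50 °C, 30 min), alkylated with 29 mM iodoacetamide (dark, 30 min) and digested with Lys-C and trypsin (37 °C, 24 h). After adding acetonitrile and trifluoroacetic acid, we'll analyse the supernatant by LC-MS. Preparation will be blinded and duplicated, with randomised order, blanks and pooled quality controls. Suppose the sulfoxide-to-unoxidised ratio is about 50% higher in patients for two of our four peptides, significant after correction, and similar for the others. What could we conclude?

A methionine in a serum protein arrives carrying its history from the circulation, and changes little at -80 °C. On thawing, it is diluted, unfolded by detergent and warmed for thirty minutes. TCEP opens nearby disulfides but leaves existing sulfoxide essentially intact. Iodoacetamide then reacts mainly with cysteines. The most vulnerable period follows, with 24 hours exposed to dissolved oxygen and trace metals at 37 °C, before acidification and the autosampler wait.

Some methionines will oxidise along the way, so the measured ratio probably exceeds the circulating one. However, a methionine from a patient experiences the same treatment as one from a control, and shared background tends to shrink a relative difference. For illustration, true ratios of 0.02 and 0.04 become roughly 0.04 and 0.06 after equal added oxidation. Sulfoxide formed during electrospray can be distinguished because it appears at the unoxidised peptide's retention time.

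To create the result, diabetic serum would have to drive substantially more oxidation in the tube. Extra glucose or metals could contribute, but they are diluted into a common reagent mixture. Such an effect would also tend to reach all four exposed peptides, making it a less likely explanation for a rise in only two.

The reasonable conclusion is that diabetes is associated with greater methionine oxidation at those two serum protein sites, with measured ratios about 50% higher and no detected difference at the others. This is consistent with greater oxidative exposure or slower protein turnover, although it establishes neither causation nor absolute oxidation levels in vivo.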